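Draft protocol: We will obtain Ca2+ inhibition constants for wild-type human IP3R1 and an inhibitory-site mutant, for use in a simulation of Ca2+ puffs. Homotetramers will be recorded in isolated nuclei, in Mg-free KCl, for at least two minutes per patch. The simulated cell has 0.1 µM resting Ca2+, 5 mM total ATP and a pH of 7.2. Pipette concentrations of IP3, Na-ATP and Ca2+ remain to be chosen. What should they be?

Comments: You are carrying a regulator from the cell, where it is mostly bound, into a buffer that lacks its binding partner. Copying the total can then saturate the target and flatten differences that matter in life.

Cellular ATP is largely Mg-ATP, whereas this receptor's Ca2+ sensitivity follows free ATP, an estimated 10 to 100 times scarcer. Copying the 5 mM could give both genotypes the same constant, and your simulation would wrongly predict identical puffs.

Saturating free ATP can abolish a mutant's visible inhibition defect, by an unconfirmed mechanism, and an IP3 series is no substitute for lowering it.

1. Record both genotypes with 1 µM IP3 and 100 µM Na-ATP, near the ATP EC50 of 150 µM.
2. Use 0.05, 0.2, 1, 10, 30, 100 and 300 µM free Ca2+, chelator-buffered and measured, going higher if inhibition is incomplete.
3. Repeat at 5 mM ATP, recalculating and remeasuring Ca2+.
4. Fit activation and inhibition separately at each ATP level, and base the simulation on the 100 µM constants.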